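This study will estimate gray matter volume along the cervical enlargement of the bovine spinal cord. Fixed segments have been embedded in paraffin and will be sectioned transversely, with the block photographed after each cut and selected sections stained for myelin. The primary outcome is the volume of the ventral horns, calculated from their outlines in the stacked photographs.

We will first offset the lamp a few degrees upward from Brewster geometry (lamp and camera opposed, about 57° from normal), re-aiming it while the camera and s-passing polarizer remain stationary. Exact alignment yields mostly knife marks, whereas large offsets or frontal views admit underlying tissue. Among several offsets on one face, we will adopt the one showing the horns best with negligible show-through, accepting residual striping. Intensity rules will be set afterward, since gray/white brightness may invert. Because the supporting evidence is qualitative and from brain, we will verify outlines against myelin stains.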